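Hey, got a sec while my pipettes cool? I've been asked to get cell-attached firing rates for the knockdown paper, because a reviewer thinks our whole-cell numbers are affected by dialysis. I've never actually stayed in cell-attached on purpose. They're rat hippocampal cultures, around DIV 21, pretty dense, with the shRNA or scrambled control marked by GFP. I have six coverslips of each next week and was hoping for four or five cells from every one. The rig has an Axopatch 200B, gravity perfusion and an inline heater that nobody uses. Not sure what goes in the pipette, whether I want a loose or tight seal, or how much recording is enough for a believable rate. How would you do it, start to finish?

I'd use loose patch, with filtered bath solution in ordinary 3 to 5 MΩ pipettes. It's quick and avoids dialysis. A tight seal holds better for long recordings, but can depolarize the cell or break in unnoticed.

Keep the bath and temperature the same as for your whole-cell data, so leave the heater off if it was off then. Perfuse at 1 to 2 mL/min and let each coverslip settle for ten minutes. Have someone blind you, alternate the groups, and keep GFP illumination brief.

Approach with the least pressure that keeps the tip clean, touch the soma, release, and suck gently if needed to reach about 10 to 50 MΩ. On the 200B, use V-clamp with the holding command off, and keep the baseline current at zero with the pipette offset so you don't stimulate the cell. Track mode will also take care of slow drift. Filter at 5 kHz, sample at 20 kHz, and look for biphasic spikes of tens to hundreds of pA.

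Wait ten minutes after sealing in both groups, restarting after any further approach. Even with bath solution in the pipette, outflow and touch can trigger a calcium wave that leaves nearby neurons, and probably yours, more excitable for minutes. How much this affects loose-patch rates in hippocampal cultures is uncertain, so bin spikes by minute from contact in a few practice cells, and shorten the wait to five if rates are steady by then.

Then record five minutes gap-free, or ten throughout if a practice coverslip shows only a burst or two per minute. Allow 90 minutes to two hours for four or five cells. Decide beforehand to reject cells with a large seal change or contact-triggered firing that outlasts the wait. Keep silent cells, since dropping them biases the rate, but confirm afterwards that they can spike, using a brief voltage pulse through the pipette.

Report rates and burst frequency, with cells nested within coverslips, and try to cover three independent preps, because neighbours burst together. A nearby GFP-negative cell, given its own wait, is a useful internal control if transduction is sparse.

If your original numbers were evoked by current steps, spontaneous rates answer a slightly different question. In that case, add a few perforated-patch f-I curves, with amphotericin B at about 200 µg/mL, to address dialysis directly.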